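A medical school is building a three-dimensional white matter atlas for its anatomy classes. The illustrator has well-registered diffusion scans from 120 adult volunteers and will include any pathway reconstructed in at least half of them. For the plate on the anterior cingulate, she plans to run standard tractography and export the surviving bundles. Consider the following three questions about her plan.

What would a quick export get wrong? It could omit real insular and ventrolateral prefrontal pathways, because dominant anterior–posterior bundles deflect streamlines attempting to cross them.

What should she do if this happens? Within the deep frontal crossing, she should divide the amplitude for each voxel and direction by its standard deviation across volunteers, boosting faint but consistent orientations, and then retrack with the same settings.

How far can she trust the result? Evidence is thin, and multi-tissue deconvolution is untested, so she should check routes against macaque tracing and display both versions.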